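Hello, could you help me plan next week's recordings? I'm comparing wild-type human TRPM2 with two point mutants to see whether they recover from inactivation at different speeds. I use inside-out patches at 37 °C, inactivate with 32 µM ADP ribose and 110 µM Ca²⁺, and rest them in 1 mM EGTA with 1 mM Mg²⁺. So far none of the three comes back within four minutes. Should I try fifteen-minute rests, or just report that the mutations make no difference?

I would change the solution before doing either. Your buffer leaves roughly nanomolar Ca²⁺, which inactivated human TRPM2 appears to bind tightly enough to stay shut. All three constructs could be stalled, hiding any differences.

Start by making a wash that reaches low picomolar Ca²⁺: 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES, titrated to pH 7.1 with NaOH. Drop the Mg²⁺ so it cannot compete for CDTA, and avoid ADP ribose carryover, which slows recovery. Your baths should all contain 10 µM dioctanoyl-PIP₂ and 200 µM AMP, and your pipette 1 mM EGTA.

Next, test wild type with four minutes in EGTA followed by four in CDTA on the same patch. We have only qualitative evidence for this rescue, so confirm it yourself, and expect just part of the current back.

Then map each construct from ten seconds to several minutes. Use only a few 1–2 s challenges, since rescued channels shut again rapidly. Fit normalized peaks against total time in CDTA, and compare plateaus as well as time constants. Bear in mind that a slower mutant might simply bind Ca²⁺ more tightly.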